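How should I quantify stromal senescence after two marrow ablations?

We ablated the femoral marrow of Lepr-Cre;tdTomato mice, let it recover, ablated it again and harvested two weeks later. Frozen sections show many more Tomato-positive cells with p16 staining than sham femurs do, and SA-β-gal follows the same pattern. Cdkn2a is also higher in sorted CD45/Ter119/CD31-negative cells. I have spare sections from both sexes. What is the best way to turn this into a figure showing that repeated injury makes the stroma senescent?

After repeated marrow injury, p16 and SA-β-gal signal in the Lepr lineage tends to lie mainly in adipocytes. Injury pushes stromal cells to become fat cells, which keep expressing Tomato. With its flattened nucleus and thin rim of cytoplasm, an adipocyte easily passes for a stromal cell beside a fat droplet. Your extra double-positive cells may therefore reflect a change in fate.

The qPCR cannot identify them. Your sorted fraction is mixed, and most mature adipocytes are lost during preparation, so Cdkn2a can rise there while the staining is mostly in fat.

Score the two populations separately:

1. Co-stain each marker with perilipin and LepR antibody, using adjacent sections if you run out of channels. Follow each positive nucleus through a z-stack to find its owner. Everything else depends on this assignment.
2. Classify Tomato-positive cells as adipocytes, perilipin-negative LepR-positive stroma, or other.
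3. For each mouse and class, count total cells (N) and marker-positive cells (P) per marrow area.
4. Plot the share, P divided by the sum of P over all classes, to show where the signal lies. Plot the rate, P/N, to show how often each class is positive.
5. Compare N and the rate with shams. More adipocytes at the same rate means the composition changed. Your claim needs at least a higher rate within stroma. Keep the sexes apart, since females can accumulate more fat and more positive cells.
6. If possible, confirm in separate p16-creER reporter mice, giving tamoxifen two days before harvest and staining for perilipin and LepR.

For now, report increased senescence-associated markers in Lepr-lineage cells, with adipocytes as the likely source. The evidence for this pattern is limited, so rely on your own proportions. A senescent stromal minority remains possible, and staining proves neither that adipocytes are functionally senescent nor that they hinder repair. Test colony formation and osteogenesis separately, because stroma can lose function without these markers.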